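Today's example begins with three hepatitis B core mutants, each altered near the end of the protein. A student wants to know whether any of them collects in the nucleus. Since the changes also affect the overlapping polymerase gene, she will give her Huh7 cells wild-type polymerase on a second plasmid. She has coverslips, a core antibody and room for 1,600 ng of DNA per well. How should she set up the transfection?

You might split the DNA evenly to ensure complementation. But added polymerase tends to retain core in the cytoplasm, weakening the very phenotype she seeks. She should begin with polymerase plasmid below one-fifth of the core plasmid's mass, say 200 ng with 1,400 ng. That guide rests on limited experience, so she should try less polymerase too. Remember also that wild-type core can be nuclear, particularly early or at low expression. She needs her own baseline, with dose, timing and antibody matched to the mutants, and a Western blot confirming comparable expression.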